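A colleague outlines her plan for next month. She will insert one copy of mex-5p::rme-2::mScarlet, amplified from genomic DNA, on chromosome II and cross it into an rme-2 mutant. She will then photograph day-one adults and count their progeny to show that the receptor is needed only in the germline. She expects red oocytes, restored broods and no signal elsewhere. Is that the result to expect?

Image whole transgenic worms beside age-matched untagged ones, using identical settings in red and green, and compare gut cells away from the gonad. Expect rescue, but this kind of construct can also give intestinal signal despite its germline promoter. Gut granules autofluoresce, so look for a clear excess in red alone, which means the tag is there. If you find it, first try cDNA with synthetic introns at the same locus, then repeat the imaging and brood counts. Credit the germline only once rescue holds without the gut signal.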